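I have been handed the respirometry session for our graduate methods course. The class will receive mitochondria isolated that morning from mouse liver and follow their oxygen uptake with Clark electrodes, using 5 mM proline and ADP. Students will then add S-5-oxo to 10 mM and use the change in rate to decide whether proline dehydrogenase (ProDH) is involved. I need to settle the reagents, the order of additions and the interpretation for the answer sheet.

The exercise depends on the inhibitor producing a visible response when ProDH is driving respiration. S-5-oxo does not always do that. With mouse kidney mitochondria on 5 mM proline, 10 mM gives no detectable slowing even though the enzyme carries that respiration, and the reason has not been established. For a kidney practical I would stock tetrahydro-2-furoic acid (THFA).

Our material is mouse liver, the addition is acute, and the concentrations are the ones at which S-5-oxo inhibits liver respiration. I can keep the reagent list and write out the ordinary procedure.

1. That morning I will make fresh S-5-oxo stock and match its pH and that of the vehicle to the medium, so that students do not mistake acidification for inhibition.
2. Each bench will calibrate its electrode at 37 °C and use equal amounts of mitochondrial protein in every run.
3. Students will add 5 mM proline and 2 mM ADP and wait for a steady slope. I will keep glutamate and malate off the benches, because together they would cover up the proline signal.
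4. They will add S-5-oxo to 10 mM and record the new slope. A second run will receive the same volume of vehicle at the same time point.
5. They will repeat that pair of runs with succinate as the only substrate to look for general respiratory inhibition. Succinate must stay out of the proline runs because the two fuels act synergistically.
6. They will calculate percent inhibition for each fuel as 100 × (1 − treated rate/vehicle rate).

The answer sheet will say that slowing on proline, with succinate respiration preserved, supports ProDH involvement. It will not require the rate to reach zero, since the exercise does not depend on complete inhibition. I will run the session with 10 mM S-5-oxo as proposed.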